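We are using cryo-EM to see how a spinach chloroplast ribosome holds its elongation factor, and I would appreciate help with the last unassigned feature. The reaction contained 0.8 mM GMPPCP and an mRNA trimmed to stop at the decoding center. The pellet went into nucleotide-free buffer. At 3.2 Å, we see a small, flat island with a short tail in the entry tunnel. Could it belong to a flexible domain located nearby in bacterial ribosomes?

Test the GMPPCP from your reaction before borrowing that domain. Trimming the mRNA exposed a site suited to nucleotides, and a pellet brings both liquid and bound molecules into fresh buffer. Compare the island with a well-resolved nucleotide in your map. If the sizes agree, place the base in the flat part and the phosphates in the tail, check their contacts, and cross-validate against other additives using separate half-maps. Describe a convincing fit as probably left over from the 0.8 mM incubation. This explanation has little direct support, and a preparation lacking GMPPCP would test it.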